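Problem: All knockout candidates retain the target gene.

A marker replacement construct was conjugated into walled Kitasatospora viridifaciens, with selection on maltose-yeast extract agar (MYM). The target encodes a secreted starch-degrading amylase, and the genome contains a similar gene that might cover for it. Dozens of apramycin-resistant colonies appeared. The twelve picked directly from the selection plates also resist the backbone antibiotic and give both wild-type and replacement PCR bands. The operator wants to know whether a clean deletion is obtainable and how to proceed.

The target is a secreted amylase, which has no part in building peptidoglycan. Recovery medium becomes a concern when a deletion forces the cell onto a substitute wall synthesis enzyme. For example, murG deletions in this species should be selected on high-sucrose L-phase medium, because MYM can fail to yield them even though established mutants grow well there. Losing an amylase leaves wall synthesis intact, and MYM supplies maltose, so the cells do not need to digest starch. Continue on MYM.

The likely cause is routine. Backbone resistance and two PCR bands indicate a single crossover, in which the whole plasmid has integrated beside the intact gene. These colonies need time for a second crossover.

1. Streak several independent candidates on MYM with apramycin at 50 µg/mL and nalidixic acid to remove remaining donor cells.
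2. Grow them at 30°C without antibiotics for one or two rounds of sporulation, allowing about a week each time. This lets cells that have lost the backbone accumulate.
3. Harvest the spores and plate dilutions for single colonies. Spores help separate the different chromosomes that coexist in a hypha.
4. Patch colonies onto MYM with apramycin and onto MYM with the backbone antibiotic. Keep those that grow only on apramycin, and be prepared to screen a few hundred.
5. Verify both replacement junctions by PCR. Also run a sensitive reaction with primers inside the deleted region, using the parent as a positive control, to exclude surviving intact copies.
6. Store independent mutants and compare them with the parent on starch agar, using iodine to reveal clearing. The second enzyme may preserve some activity.

If no backbone-sensitive colonies emerge, check the length and sequence of both homology arms, then screen more spores. Nothing in this result calls for sucrose or suggests that the gene is essential.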